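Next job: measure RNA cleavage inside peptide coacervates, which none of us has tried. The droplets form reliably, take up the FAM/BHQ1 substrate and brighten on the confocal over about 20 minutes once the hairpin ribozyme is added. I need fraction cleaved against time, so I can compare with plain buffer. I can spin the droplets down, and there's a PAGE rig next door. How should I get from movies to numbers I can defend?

I'd get fraction cleaved from a stopped time course on denaturing PAGE, and use the movies to show where the signal appears. Brightening alone could reflect continued uptake, droplet fusion or altered quenching as well as cleavage.

Set up one 10 to 20 µL reaction per time point, say 0, 1, 2, 5, 10, 20, 40 and 90 minutes. Let the substrate partition before adding ribozyme, and match the buffer reactions for RNA, magnesium, pH and temperature. Stop with several volumes of formamide containing EDTA in excess over magnesium. The stop must also dissolve the droplets, so pilot added salt or heparin, and use proteinase K before the formamide if RNA sticks in the wells. Check that ribozyme added after the stop gives no product. Run about 1 pmol per lane on a 20% urea gel and scan below saturation.

Calibrate with known mixtures of uncut and cleaved substrate, taken through the same workup with peptide present. The uncut band may be bright, because BHQ1 can lose most of its quenching in the gel, probably through chemical modification. A correction factor from buffer, droplets or FRET distances could therefore greatly underestimate cleavage. Use fraction cleaved = P/(P + f × S), where P and S are the product and uncut band volumes, and f is the product's brightness per mole relative to uncut in your gel standards. A FAM-only substrate makes the gel simpler, since product over total signal gives the fraction directly, and it doubles as your imaging control for uptake.

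Whole reactions give overall cleavage. To assign it to the droplets, spin parallel samples, stop pellet and supernatant separately, and account for all the RNA. Also follow cleavage in supernatant removed just after ribozyme addition, adding substrate if needed. Little activity there supports cleavage inside, whereas product in the pellet could simply have moved in. Spinning is too slow for your earliest points.

Fit rate and endpoint from three independent preparations, ideally with ribozyme in excess. Report both, because hairpin ribozymes also ligate, and concentrating the products can lower the plateau. For the movies, fix the settings, check bleaching, and subtract an inactive ribozyme control, since binding alone can separate the dyes and brighten the substrate. If the corrected brightening tracks the gel, scale it to the gel's fraction cleaved at a known time and use it to compare individual droplets.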